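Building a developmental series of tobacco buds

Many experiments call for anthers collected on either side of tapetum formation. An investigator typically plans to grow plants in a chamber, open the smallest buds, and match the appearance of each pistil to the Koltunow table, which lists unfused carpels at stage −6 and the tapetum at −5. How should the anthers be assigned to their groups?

Section the anthers and score their inner and outer tapetum separately from carpel fusion. In Xanthi at 23 °C with 9-hour days, the inner tapetum arises before the tips fuse, so one bud can match both stages. How far this extends to other cultivars or conditions is unknown.

Examine about ten buds from several plants, with pistils around 0.5–1.5 mm, including several almost closed. Rely on the carpels if tapetum appears only with fusion. If any unfused bud contains an inner tapetum, stage the series from anther sections.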